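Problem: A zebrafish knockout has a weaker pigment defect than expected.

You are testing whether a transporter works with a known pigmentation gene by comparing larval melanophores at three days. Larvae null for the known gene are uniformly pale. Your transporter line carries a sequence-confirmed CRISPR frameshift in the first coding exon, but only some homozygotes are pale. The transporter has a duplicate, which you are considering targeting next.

Blaming the duplicate now could mistake leftover transporter for redundancy. An early frameshift can be bypassed by a downstream start or an alternative isoform, leaving enough protein to pigment most larvae. Blot at the scoring stage with an antibody that would detect shorter products. If null status remains uncertain, delete the coding region and confirm protein loss. Compare the frequency and degree of pallor in this line, the frameshift, the known mutant and wild type together. Pursue the duplicate to explain the gap only if the verified null is still milder.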